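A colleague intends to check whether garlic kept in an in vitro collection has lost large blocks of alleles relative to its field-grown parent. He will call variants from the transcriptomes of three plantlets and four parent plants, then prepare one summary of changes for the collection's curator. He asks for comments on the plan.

Most people would begin by keeping changes common to all three plantlets. That lets one unaffected plantlet cancel a loss carried by nearly all the stock. The failure is established on one chromosome of a triploid banana line, and garlic deserves the same precaution.

He should compare each plantlet individually with the parents, plotting where consistently heterozygous sites become homozygous, and keep multigene clusters even when seen once. Before writing to the curator, he should genotype DNA from dozens of plantlets, including several organs from a few to look for chimerism.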